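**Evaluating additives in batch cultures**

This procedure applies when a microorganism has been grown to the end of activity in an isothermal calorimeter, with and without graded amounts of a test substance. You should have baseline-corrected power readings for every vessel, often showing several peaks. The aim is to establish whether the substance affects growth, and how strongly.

1. Graph power P against its running integral H, because this removes delays.
2. Mark phases by peaks and shoulders, since later metabolism may suffer while initial growth looks normal.
3. Keeping H cumulative, fit each phase to P = r0·H·(H0 − H)/(H0 − H + Hf), with H0 as exhaustion heat. This separates maximal rate (r0) from half-saturation (Hf), whose changes can cancel.
4. Report x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control for every phase, so both effects show. From the control's (0.5, 0.5), straight down means lower maximal rate, and toward the origin means lower apparent affinity.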